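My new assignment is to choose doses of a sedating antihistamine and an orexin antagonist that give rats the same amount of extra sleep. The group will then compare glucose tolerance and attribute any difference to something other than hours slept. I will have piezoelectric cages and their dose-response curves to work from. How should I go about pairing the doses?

I could read matching doses off the curves, but that assumes the cages make the same error under both drugs. They only sense movement and breathing. In amyloid-model mice, piezo can overstate sleep more under high-dose doxepin than under lemborexant. I don't know whether that carries over to our rats and compounds, and our whole argument rests on the match, so I need EEG/EMG.

I'll use the curves for starting doses, implant a subset and allow 5 days of recovery. Each rat gets vehicle and both drugs at our dosing time, for 3 days each, in balanced order. Washouts will start at 3 days, longer if clearance requires it.

With both systems recording, I'll score wake, NREM and REM in 10-second epochs, then calculate piezo minus EEG sleep by rat, treatment and light or dark phase.

What matters most is whether the confidence interval excludes a between-drug EEG difference that is substantial relative to the gain. If the drugs clearly differ, I'll first try adjusting doses by EEG and recheck. If the interval is too wide, I'll add rats or hand over the doses as an unconfirmed match.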